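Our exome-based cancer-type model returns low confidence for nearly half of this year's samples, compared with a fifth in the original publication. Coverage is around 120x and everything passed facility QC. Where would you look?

I'd look first for a mismatch between your mutation calls and the model's training data, which facility QC wouldn't catch. Plot confidence against mutation count, purity, preservation and cancer type, and compare those distributions with the publication's.

- Processing differences are likeliest. Check the genome build, capture regions, caller, filters and use of matched normals. Restrict to the training regions and match the original pipeline. Excess dbSNP calls near 50% allele fraction suggest germline leakage.
- Low purity or few mutations may leave too little signal, even at 120x. Look for low allele fractions and counts in the tens. Macrodissection helps purity, but quiet tumours need other evidence.
- FFPE damage adds low-fraction C>T calls that distort the spectrum. Use orientation bias filtering and consider UDG treatment for future libraries.
- Your case mix may be harder, with more metastases, treated tumours or types absent from training. Compare within cancer type.

The quickest discriminator is to run 20 or so of the publication's samples from raw reads through your pipeline. If confidence drops, it's processing. If it holds, look at your specimens and library prep. If earlier years were fine, start with whatever changed when the scores fell.

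If the gap remains, recalibrate or retrain on local cases with known diagnoses, and check accuracy on held-out cases before lowering the threshold.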